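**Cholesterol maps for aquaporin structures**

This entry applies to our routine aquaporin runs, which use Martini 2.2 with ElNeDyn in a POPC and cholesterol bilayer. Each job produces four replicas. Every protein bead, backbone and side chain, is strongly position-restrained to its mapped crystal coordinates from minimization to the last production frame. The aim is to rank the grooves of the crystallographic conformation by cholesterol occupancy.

The position restraints cover side chains throughout production. When only a backbone network holds a protein, bulky residues can swing into the membrane and distort binding. Here they cannot, so use the ordinary analysis.

1. Discard frames from before the lipid contacts level off, because they reflect initial placement.
2. Calculate each groove's fraction of occupied frames with one contact cutoff, so that sites are comparable.
3. Compare replicas, because cholesterol can exchange slowly.
4. Report the ranking and its uncertainty for the crystal conformation, since that is the only shape sampled.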